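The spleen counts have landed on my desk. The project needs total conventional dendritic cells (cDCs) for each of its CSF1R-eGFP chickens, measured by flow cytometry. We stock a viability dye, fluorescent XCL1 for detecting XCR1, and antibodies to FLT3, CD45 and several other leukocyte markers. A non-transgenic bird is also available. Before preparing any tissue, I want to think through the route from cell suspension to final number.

My biggest decision is where eGFP belongs, and it has to come last. It is tempting as a first gate because cDCs express CSF1R. But about 20% of splenic cDCs are eGFP-negative or low with just as much surface CSF1R, and I would lose them. A bright-only gate would be worse, as even green cDCs are dimmer than macrophages.

1. I will count the viable cells recovered from each spleen, then stain an aliquot and acquire it without an eGFP threshold.
2. I will draw a wide leukocyte scatter gate, followed by singlets.
3. I will exclude dye-positive cells, because XCL1 sticks to dead cells, and then keep CD45-positive events.
4. I will plot everything remaining, green or otherwise, as FLT3 against XCL1 binding. The FLT3-high XCR1-positive cluster is my total. A fluorescence-minus-one tube fixes the XCR1 boundary, and the bright cluster's lower edge fixes the FLT3 boundary. Accepting weaker FLT3 would admit macrophage-like and other cells.
5. I will calculate cDC number as (cluster events ÷ live singlet events) × viable cells recovered from that preparation.
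6. I can then split the cluster by eGFP against the non-transgenic bird, with both parts staying in the count.

As checks, almost all FLT3-high cells should bind XCL1, and the final gate should contain a minority with little or no eGFP. If that minority is absent, I will hunt for an inherited gate or threshold. With spare channels, I will confirm that both fractions are MHCII-high and lack MRC1L-B, CD3 and Bu-1, remembering that MHCII alone cannot exclude macrophage-like cells.

The 20% figure is thinly supported and may not hold for our age or line, so I will measure it bird by bird and never use it as a correction. Other dendritic cell types might sit at lower FLT3 levels. If we move to other tissues or infected birds, I will need to validate these gates again.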